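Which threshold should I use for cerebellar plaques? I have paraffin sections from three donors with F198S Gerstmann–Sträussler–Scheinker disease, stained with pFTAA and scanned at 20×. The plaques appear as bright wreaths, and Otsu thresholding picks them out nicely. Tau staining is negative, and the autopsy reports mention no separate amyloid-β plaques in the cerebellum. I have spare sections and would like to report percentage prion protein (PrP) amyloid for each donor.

Your PrP amyloid is probably in the dark middle of each wreath. Although pFTAA and HS-84 label A117V neocortical plaques, both can miss F198S cerebellar cores and light up their surroundings. Those rims are probably amyloid-β (Aβ), which can be present without tau or freestanding plaques. Any threshold could therefore lose nearly all the core area.

Use thioflavin S as your default. Stain consecutive sections with it, pFTAA, a mid-region PrP antibody and an Aβ antibody, checking Aβ in every donor. Avoid formic acid on the dye slides, and run known pFTAA-positive tissue alongside them.

Outline the cores that are positive for both thioflavin S and PrP. Thioflavin S binds Aβ too, so use the immunostains to trim away Aβ rims. This matters because whole plaques cover roughly twenty times the core area. Report 100 × confirmed core area / sampled tissue area, and list total PrP staining separately, since it includes nonamyloid deposits.

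The rim's identity rests on matching patterns in little material, so test your wreaths by Aβ double labelling.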